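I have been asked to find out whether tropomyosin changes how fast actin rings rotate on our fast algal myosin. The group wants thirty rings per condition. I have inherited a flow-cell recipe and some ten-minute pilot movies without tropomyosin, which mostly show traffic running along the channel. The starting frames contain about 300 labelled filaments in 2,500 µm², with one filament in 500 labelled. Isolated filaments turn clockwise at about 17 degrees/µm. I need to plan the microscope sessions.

Before I can compare rotation, I need a dependable supply of rings. The pilot density is 300/(2,500 × 0.002) = 60 filaments/µm², about four times what I want. Filaments have to curve out of the streams laid down by perfusion, and crowding seems to stabilise those streams. Booking longer sessions would probably buy me only a few scattered rings after half an hour or so. I will fix the loading first.

1. Using sparse actin, I will raise the motor loading until curvature plateaus, both with and without tropomyosin. Our present curvature gives a circle of 115/17, or about 7 µm across, which is a rough lower estimate of ring size.

2. I will aim for 15 filaments/µm², starting from 2.4 µM unlabelled filamentous actin plus tracer. With our labelling and field size, that means about 75 visible filaments. I will count in both conditions, since equal concentrations need not bind equally.

3. I will bind the actin without ATP, wash away what is unbound, and only then supply ATP. Methylcellulose stays out, because 0.5% or more can destabilise rings.

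4. I will film in dim light for 15–20 minutes from ATP addition and select rings after minute ten, when the short-lived ones should have gone.

5. I will check that each ring holds its position and turns the way single filaments do. Persistent streams will mean less actin and a check of the wash. Independent circling will mean more actin.

6. I will then track tracers around each centre and record angular speed and radius. Roughly a tenth may travel backwards, so I will report those separately. I will compare rings of similar size across several chambers.

The density target rests mainly on one motor, and an additive could shift it. I will try loadings on either side with tropomyosin present before collecting the full set.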